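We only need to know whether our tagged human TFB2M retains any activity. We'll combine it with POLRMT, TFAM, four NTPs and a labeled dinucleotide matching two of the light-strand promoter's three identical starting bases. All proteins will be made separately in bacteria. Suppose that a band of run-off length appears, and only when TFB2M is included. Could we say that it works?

Contamination with native TFB2M is the familiar concern, but bacteria have none to contribute.

Your primer is a very short one on a repeat, where label can be lost to faulty starts. On this promoter the dinucleotide slips and can form a dead-end trimer, so it should understate yield. Anyone measuring amounts would want the 5′-phosphorylated +1 to +3 trimer.

Those side reactions may well occur in your tubes, but they could mislead you only about a quantity or a missing band. They cannot create a long, TFB2M-dependent transcript from an inactive factor. Use your dinucleotide, and if that band appears, conclude that the tagged protein supports transcription.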